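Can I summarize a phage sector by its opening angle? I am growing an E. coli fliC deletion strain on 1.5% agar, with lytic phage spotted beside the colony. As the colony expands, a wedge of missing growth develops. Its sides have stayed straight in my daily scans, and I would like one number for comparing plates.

Yes, use the angle. It becomes misleading when bacteria are migrating by chemotaxis through soft agar, because unused attractant draws swimmers into the wedge and can eventually close it. Your fliC mutant has no flagellar filaments, and its colony expands by growth and pushing, so that steering cannot occur.

Fit a line to each boundary, measure the angle between them, and report the mean and spread across replicate plates at matched colony sizes. State the observation period as usual. Your ordinary dishes are adequate for this comparison.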